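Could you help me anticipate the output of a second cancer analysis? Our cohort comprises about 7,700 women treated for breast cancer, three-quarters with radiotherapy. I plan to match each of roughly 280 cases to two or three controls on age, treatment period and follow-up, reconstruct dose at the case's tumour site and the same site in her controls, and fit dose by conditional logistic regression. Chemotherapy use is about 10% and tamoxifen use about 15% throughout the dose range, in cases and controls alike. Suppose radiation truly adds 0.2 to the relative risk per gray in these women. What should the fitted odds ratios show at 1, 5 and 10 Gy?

I'll follow the dose from the beam to the estimate. It falls steeply outside the treatment field, so the relevant amount is what reached the tissue where the second cancer arose. Reconstructing it at that same site in the controls preserves the right comparison. Matching on follow-up then lets the odds ratio estimate the rate ratio, and leaving most of the cohort unsampled mainly costs precision.

Could cancers caused by drugs be credited to radiation along the way? Some chemotherapy causes leukaemia, and tamoxifen causes endometrial cancer, but confounding requires their use to track dose. Even if a drug doubled overall risk, 15% use would multiply average risk by about 1.15 at every dose, which cancels. With use flat across the range, I can dismiss this.

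Finally, the dose enters the model. Adding 0.2 per gray is a linear relationship, whereas an ordinary continuous logistic term is exponential. An exponential curve passing through 3.0 at 10 Gy would give about 1.1 and 1.7 at the lower doses, and a long tail of high doses could flatten it further. I would therefore specify the odds ratio as 1 + β × dose within the conditional likelihood, as is usual for radiation.

Fitted that way, I expect β near 0.2 and odds ratios of about 1.2 at 1 Gy, 2.0 at 5 Gy and 3.0 at 10 Gy, relative to zero dose and subject to sampling error. Adjusting for chemotherapy and tamoxifen should barely move them.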